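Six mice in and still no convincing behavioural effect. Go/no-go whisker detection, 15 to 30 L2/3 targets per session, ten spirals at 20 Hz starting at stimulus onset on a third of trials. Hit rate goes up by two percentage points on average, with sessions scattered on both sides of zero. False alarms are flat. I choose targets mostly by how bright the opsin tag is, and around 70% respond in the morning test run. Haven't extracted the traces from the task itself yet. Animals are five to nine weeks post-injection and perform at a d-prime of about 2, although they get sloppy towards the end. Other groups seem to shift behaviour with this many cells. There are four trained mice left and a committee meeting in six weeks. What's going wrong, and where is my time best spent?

My best bet is that you're driving too few neurons during the task. You have only about 10 to 21 responders each morning, and choosing by tag brightness gives mostly untuned cells. Whisker input recruits inhibition that can cut their light responses, while cells well driven by the contralateral whiskers tend to keep theirs. Extract the task traces before running more experiments.

1. Spend this week checking activation against matched unstimulated trials, early and late in sessions. Fading responses suggest drift or desensitisation, so realign between blocks and space out stimulation. If they're weak even with light alone, recalibrate power per cell and drop cells with filled nuclei. Near-threshold deflections may suppress less, so check whether combined responses fall below the sum of light-only and whisker-only responses, split by tuning.
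2. Split behaviour by stimulus strength, since easy trials leave little room for improvement. Remove disengaged periods using one rule based on unstimulated trials, and treat this reanalysis as exploratory.
3. In week two, map whisker, light and combined responses in the remaining mice. Aim for 30 or more targets if power allows. Cells reliable for both whisker and light are scarce, so add untuned cells that still respond on combined trials, since they can contribute too.
4. Use weeks three to five for one fixed protocol, with shorter sessions, stimuli giving about 50% hits and interleaved off-target controls. Detecting a ten-point shift takes roughly 400 trials per condition, more with between-mouse variation, so your session scatter is unsurprising.

If activation is good but behaviour stays flat, try one-photon stimulation with a masking light as a positive control. Keep week six for analysis. Verified activation and a confidence interval on the effect would give your committee a solid result either way.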